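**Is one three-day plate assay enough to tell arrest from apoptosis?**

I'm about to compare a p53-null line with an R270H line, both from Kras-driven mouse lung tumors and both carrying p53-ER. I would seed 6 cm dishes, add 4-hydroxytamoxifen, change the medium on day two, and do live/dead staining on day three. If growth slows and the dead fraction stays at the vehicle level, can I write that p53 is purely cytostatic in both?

Not from those dishes alone. With both genotypes, p53 slows growth on plastic and in Matrigel, but the apoptosis can be visible at 72 hours only in Matrigel. Run the two formats side by side.

Why they differ is still an open question. Cells might die in gel when they would survive on plastic, or the gel might just hold on to dying cells that a medium change would remove. You need the gel arm in either case. Also, labs get differing results here, so build in your own check.

1. Put each line into Matrigel mixed 3:2 with DMEM/F12, and seed your dishes from the same suspension.
2. Treat with 100 nM 4-hydroxytamoxifen or vehicle. Do likewise with cells that have no p53-ER, in both formats. Death in those means you have drug toxicity to sort out first.
3. Stain with calcein AM and ethidium homodimer at 72 hours. Judge gels against vehicle gels and dishes against vehicle dishes.
4. Establish that the dead cells are apoptotic. A usable recipe for spare gels is one hour in 2% paraformaldehyde, one hour in 1% glutaraldehyde, and overnight staining for cleaved caspase-3 at 1:200.
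5. Count caspase-positive cells against vehicle at 24, 48 and 72 hours in gels, washed dishes, and dishes plus everything floating. Spin down that day-two medium and include its cells. This tells you whether cell loss accounts for a gap.

If you see no increase anywhere, make sure p21 is induced and the stain detects known apoptotic cells before interpreting it. Where washed dishes show the same increase as gels, carry on with dishes. Where they need the floating cells to catch up, collect those every time. Where they still fall short, keep using both formats and report each.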